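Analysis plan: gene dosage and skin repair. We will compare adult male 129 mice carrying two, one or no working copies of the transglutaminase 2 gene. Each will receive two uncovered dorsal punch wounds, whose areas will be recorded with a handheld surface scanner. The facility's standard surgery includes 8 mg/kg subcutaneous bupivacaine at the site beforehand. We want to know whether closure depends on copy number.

The genotype analysis will use only animals given sterile 0.9% saline in place of bupivacaine. In this background the drug slows early closure and can hide a gap between knockouts and wild types of about a fifth of the starting area. Uniform dosing does not guarantee cancellation, since genotypes can respond unequally, and daily scanning will not restore the gap. We will assume that heterozygotes share the risk.

Age-matched groups will undergo surgery concurrently under general anaesthesia, with identical veterinarian-approved analgesia and monitoring. A blinded analyst will express each daily area relative to day 0, then average the two wounds within each mouse. The primary outcome will be area under that curve across days 0–5. The full course will be secondary, and closure day will be descriptive because it misses early delays.

Because laboratories differ in their results with bupivacaine, additional wild types will be randomised to drug or saline and scanned alongside. We expect slower early closure with the drug and will report any shift as a masking risk. Copy-number effects will be estimated from the saline cohort regardless.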